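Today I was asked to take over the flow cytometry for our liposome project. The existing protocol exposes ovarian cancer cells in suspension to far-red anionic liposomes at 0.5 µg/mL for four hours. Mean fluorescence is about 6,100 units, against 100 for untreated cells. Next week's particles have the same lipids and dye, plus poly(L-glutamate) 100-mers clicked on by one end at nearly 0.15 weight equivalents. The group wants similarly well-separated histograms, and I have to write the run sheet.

Each cytometer event adds a cell's own fluorescence to that of the liposomes on it or inside it. Our present signal therefore reflects how readily bare liposomes stick. Densely end-linked poly(L-glutamate) can suppress that sticking, probably by forming a hydrated brush, so copying the old dose could push the histograms together even if size and charge match.

1. I will confirm the polymer, attachment and loading from the batch record. The same chains adsorbed over poly(L-arginine) could raise association about tenfold. A different graft could also help, as hyaluronan can with CD44-rich liver cancer cells. Ours is near maximum loading, and adding more risks discs or micelles.

2. I will predict the signal as A + r(S − A), where A is autofluorescence, S is the bare reading and r is association relative to bare particles. Starting with r = 0.1 gives 100 + 0.1 × 6,000, or 700 units.

3. I will set aside enough for 1/r times the old dose, which is 5 µg/mL, plus pilot material.

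4. The pilot will include untreated cells, bare liposomes at 0.5 µg/mL, and grafted liposomes at 0.5, 1.5, 5 and 10 µg/mL. I will record live single cells at fixed detector settings.

5. I will subtract the untreated mean and divide each result by particle brightness and dose. The grafted value over the bare value, within the linear range, is my measured r.

6. I will interpolate the dose that reaches about 6,100 units, checking viability and residual fluorescence after washing. If the curve flattens well short of that, I will propose bare or layered particles.

My starting factor rests on bulk fluorescence in one ovarian line, and recovery at higher doses is an extrapolation, so the pilot decides. I will label the results as association because this readout cannot separate binding from entry.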